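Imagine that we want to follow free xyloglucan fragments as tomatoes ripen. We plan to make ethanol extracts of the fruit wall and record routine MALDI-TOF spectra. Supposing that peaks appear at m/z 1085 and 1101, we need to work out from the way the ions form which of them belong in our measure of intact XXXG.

Most people would add the peaks together as sodium and potassium adducts. To see what that assumes, write each ion's mass as sugar plus cation, with XXXG at 1062.349.

- Sodium gives 1062.349 + 22.989 = 1085.338.
- Potassium gives 1062.349 + 38.963 = 1101.312.
- An extra oxygen plus sodium gives 1062.349 + 15.995 + 22.989 = 1101.333.

The last two differ by only 0.021, so routine MALDI-TOF merges them. If we remove a proton instead of adding a metal, the coincidence disappears: unmodified XXXG gives 1061.341, and oxidized XXXG gives 1077.336. On fragmentation, the extra oxygen leaves with the cross-ring piece, turning the usual 120 Da loss into 136 Da and giving 941.

Oxidized XXXG occurs in extracts of germinating Arabidopsis xyl1 seeds. Its presence in tomato is unproven, so begin with a cheap test. Respot with excess sodium, which should suppress a potassium adduct relative to 1085. If 1101 persists, look for 1077 and its 941 fragment by negative-mode LC-MS/MS. Include 1101 in the total only once it checks out as potassium.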